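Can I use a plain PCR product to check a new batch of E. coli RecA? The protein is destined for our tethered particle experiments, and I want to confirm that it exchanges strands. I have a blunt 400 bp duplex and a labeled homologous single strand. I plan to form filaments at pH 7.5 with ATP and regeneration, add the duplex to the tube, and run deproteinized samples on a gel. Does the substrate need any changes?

Your two DNAs meet free in solution, and blunt duplexes do react in bulk. Blunt ends become a problem when a short target is fixed to a surface in a force-free bead assay, where single-stranded tails greatly improve the yield. Nothing is immobilized in your activity check, so use the PCR product as planned. Take a time course, include reactions without RecA and with heterologous DNA, and follow the label into the duplex band. Product that accumulates only with RecA and homology shows that the batch is active.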